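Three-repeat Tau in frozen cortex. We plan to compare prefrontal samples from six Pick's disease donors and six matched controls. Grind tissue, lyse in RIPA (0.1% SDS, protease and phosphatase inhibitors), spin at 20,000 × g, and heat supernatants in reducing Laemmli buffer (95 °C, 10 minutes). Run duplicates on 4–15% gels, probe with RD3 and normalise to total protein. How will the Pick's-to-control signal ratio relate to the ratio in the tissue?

At face value, RD3 signal normalised to total protein should track three-repeat Tau, so the blot ratio would match the tissue ratio. That requires extracting a similar fraction of the Tau from both groups.

This is unlikely here. Control Tau is mostly soluble and will enter RIPA readily. In Pick's cortex, a substantial share of three-repeat Tau is packed into filaments in Pick bodies, which largely resist RIPA with only 0.1% SDS. Inclusions and filament clumps will sediment at 20,000 × g, although some small fragments will stay suspended. Heating in Laemmli buffer comes too late, because the pellet has already gone. The loss falls mainly on the disease group, and neither duplicates nor total-protein normalisation will correct it.

We should therefore keep the pellets, wash them, and extract them by sonication in 8 M urea with 2% SDS, or in formic acid that is removed before loading. Urea samples should not be boiled. Running soluble and pellet fractions as known tissue equivalents will let us sum their RD3 signals, including high-molecular-weight smears. A portion of unspun homogenate solubilised directly in strong SDS would give a useful comparison.

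As written, the protocol measures RIPA-soluble three-repeat Tau and will underestimate the Pick's-to-control ratio in the tissue. It could give a ratio near or below one even where the diseased cortex is full of inclusions.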